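When a control is more active than the thing being tested, a real effect reads backwards. In RNA splicing assays, an insert chosen as neutral may harbour a motif that represses a splice site. An equally strong repressor then scores as nothing, and a weaker one as an enhancer. Any comparison inherits the activity of its baseline.

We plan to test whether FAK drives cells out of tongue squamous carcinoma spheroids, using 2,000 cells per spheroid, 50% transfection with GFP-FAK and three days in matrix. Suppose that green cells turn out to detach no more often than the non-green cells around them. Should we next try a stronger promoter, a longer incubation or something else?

Both adjustments retain a baseline that is exposed to the treatment, and strengthening a treatment may simply move such a baseline further. The non-green cells correspond to the repressing insert, although their activity probably comes from their surroundings. Limited imaging evidence indicates that they account for most escape from GFP-FAK spheroids. An effective construct could thus be abandoned or labelled a suppressor.

Change the baseline first, since a phenotype concentrated in negative cells can invert an internal comparison. Grow GFP-only spheroids separately, at the same size and transfection efficiency, and subtract their detached fractions from the test fractions for all cells, positives and negatives. If the negatives carry an increase, distinguish neighbour influence from transgene loss by mixing labelled, never-transfected cells with each kind of transfectant and scoring the labelled cells.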